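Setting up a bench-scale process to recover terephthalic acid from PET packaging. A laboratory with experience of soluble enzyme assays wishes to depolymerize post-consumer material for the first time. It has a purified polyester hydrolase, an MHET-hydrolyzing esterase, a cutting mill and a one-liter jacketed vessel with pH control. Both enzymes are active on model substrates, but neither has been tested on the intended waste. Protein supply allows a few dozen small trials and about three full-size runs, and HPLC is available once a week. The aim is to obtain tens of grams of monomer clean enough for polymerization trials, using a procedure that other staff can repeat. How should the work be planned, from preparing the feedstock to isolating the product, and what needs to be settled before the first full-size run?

Plan around 50 g of PET per run, which gives about 35 g of terephthalic acid at 80% conversion. Settle the feedstock first, because crystallinity matters most. Wash one lot of clear, single-layer PET, mill it cold and sieve below 0.5 mm. Amorphous trays can be used directly, whereas bottles need melting and quenching first.

Spend two rounds of about 16 small trials on temperature and hydrolase dose (1 to 3 mg per gram), including duplicates, blanks and an amorphous film control. Use 5 g/L PET in 100 mM phosphate, pH 8, to limit acidification. Follow absorbance at 240 nm and freeze quenched samples for the weekly HPLC.

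Even a little esterase can slow early digestion despite improving purity, while relieving MHET inhibition pays off late. This varies between systems, so include esterase-to-hydrolase molar ratios of 0, 1:3 and 1:1 in round two. Compare purity and summed terephthalic acid, MHET and BHET at your intended harvest time. Recheck at full loading, where more MHET accumulates.

Before scaling up, require about 80% conversion, enough protein for three runs, an agreed purity specification and a workup rehearsed on purchased terephthalic acid.

Run in 600 mL of dilute buffer, holding pH 8 with 4 M NaOH. Complete hydrolysis takes about 130 mL, so base consumption tracks progress. If the esterase lowers conversion or is less heat-stable, add it last, after cooling.

Filter, treat with activated carbon, refilter and acidify hot to pH 2 for a more filterable precipitate. Wash until conductivity is low, then dry. Check HPLC purity, NMR and ash. If MHET persists, warm in excess NaOH and reprecipitate.

Use the first run to learn, the second to fix the procedure, and the third for a colleague to repeat it.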